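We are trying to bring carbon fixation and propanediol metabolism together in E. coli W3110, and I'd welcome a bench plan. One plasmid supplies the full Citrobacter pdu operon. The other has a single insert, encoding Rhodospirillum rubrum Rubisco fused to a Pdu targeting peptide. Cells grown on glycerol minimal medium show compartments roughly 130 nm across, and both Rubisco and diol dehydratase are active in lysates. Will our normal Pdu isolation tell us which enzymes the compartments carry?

Yes, it suits this strain. Parallel purifications become necessary when a cell assembles α-carboxysomes alongside Pdu compartments, because either protocol may recover just its own type. Your second plasmid supplies only an enzyme, with no carboxysome shell or scaffold, so there are no carboxysomes to recover. Carry on with the Pdu isolation.

1. Harvest 400 mL of culture. Rinse the cells twice with a buffer of 50 mM Tris-HCl (pH 8.0), 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Combine two parts of that buffer with three parts B-PER II, making extra for a later wash. Supplement 25 mL with 25 mg lysozyme, 2 mg DNase I, protease inhibitors and mercaptoethanol to 5 mM.
3. Disperse the cells in this solution and shake gently at room temperature for 50 minutes. Reserve an aliquot now and at each later separation.
4. Spin for 10 minutes at 12,000 × g, then spin the supernatant for 20 minutes at 20,000 × g to bring down the compartments.
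5. Rinse that pellet with the spare buffer-detergent mixture. Suspend it in 0.2 mL of 50 mM Tris-HCl (pH 8.0), 50 mM KCl, 5 mM MgCl₂ and 1% propanediol.
6. Remove remaining debris with three spins of one minute each at 12,000 × g, keeping the liquid every time.
7. Assay dehydratase and Rubisco, blot for Pdu shell protein and the fusion, and confirm by electron microscopy that the compartments are whole.

Alongside this, process a strain with untagged Rubisco to test whether recovery depends on the peptide, and one with the fusion but no pdu operon to detect sedimenting aggregates. Rubisco enrichment above both controls supports targeting to the compartments, although a protease protection test will help distinguish enclosed enzyme from enzyme stuck outside. If dehydratase comes down in intact particles while Rubisco stays in the reserved supernatant, poor loading of the fusion is the sensible reading.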